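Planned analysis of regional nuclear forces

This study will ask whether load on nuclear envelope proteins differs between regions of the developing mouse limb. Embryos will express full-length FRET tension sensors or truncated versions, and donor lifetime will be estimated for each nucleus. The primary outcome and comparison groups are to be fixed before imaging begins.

Truncated values will not be subtracted as zero force. Although such controls usually read shorter, NEMP1 and nesprin-2G sensors in mouse limb bud fall below theirs and shorten again on relaxation.

We will compare construct means under identical conditions, confirming shared localisation and regional stability of the control. Donor-only embryos will define zero FRET. Force dependence will require a sensor-specific response to Y-27632 (5 µM, 1 h, roller culture) against vehicle. Baseline acceptance will additionally require a shorter, steady control that the relaxed sensor approaches. The primary outcome will be the regional lifetime difference within each sensor.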